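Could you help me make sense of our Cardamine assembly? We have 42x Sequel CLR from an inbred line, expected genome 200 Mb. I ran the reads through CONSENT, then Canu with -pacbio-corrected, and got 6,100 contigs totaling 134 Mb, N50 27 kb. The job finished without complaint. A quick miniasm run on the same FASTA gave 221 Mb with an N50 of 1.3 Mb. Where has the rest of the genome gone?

Most likely, Canu dropped it because CONSENT replaced its own correction. Leftover errors may fail Canu's overlap limit (4.5% between reads) and trimming, though that mechanism is uncertain. Miniasm tolerates noisy reads, and its 221 Mb suggests the genome is still in your FASTA.

1. Before tuning error rates, rerun from the original subreads with -pacbio-raw (-pacbio in Canu 2), genomeSize=200m and corOutCoverage=100, or use Flye with --pacbio-raw for speed.
2. Meanwhile, check Canu's report for bases surviving trimming. Also map corrected reads to a Cardamine chloroplast, where error above about 2% would support this explanation.
3. If only the CONSENT FASTA survives, try supplying it as raw. If it proves accurate, check Canu's loaded coverage and unassembled FASTA instead.

Polish with Arrow, check BUSCO, and confirm that contigs over 50 kb total near 200 Mb. Keep miniasm plus Racon and Arrow as your fallback, as it may still beat Canu. Try it on raw reads too, since correction can also fragment miniasm assemblies.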